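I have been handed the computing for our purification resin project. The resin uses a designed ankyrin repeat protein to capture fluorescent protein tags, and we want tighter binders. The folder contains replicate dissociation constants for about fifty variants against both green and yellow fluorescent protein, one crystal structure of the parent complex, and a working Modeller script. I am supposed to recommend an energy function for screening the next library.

My first impulse is to run the script and see which function wins. But if one lost, I wouldn't know whether to blame it or the coordinates. An unsuitable builder can cost a score something like half its correlation. That expectation rests on thin evidence from antibodies, so I need to check it on our protein.

Could I just polish the models? I doubt it. Minimization finds a nearby minimum, side-chain repair keeps the backbone, and a mistake present in every model is still there in the mean. I need a second builder more than anything else.

So I'll put some variants aside for a final test, and make about twenty models of each sequence, parent included, in both Modeller and Rosetta. The template and the minimization afterward will be identical. Both sets get FoldX, a couple of statistical potentials and MM-GBSA, each prepared in its normal way. Then I'll correlate the per-variant means with ΔG = RT ln Kd.

Is twenty enough? I'll plot correlation against ensemble size, resampling models for error bars, and build more if it hasn't leveled off. Pairwise heavy-atom RMSD will tell me whether one builder explores less, although that wouldn't prove the cause of any gap.

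I must look at green and yellow separately before combining them, since a target-dependent offset could swamp or flip the trend. I also want a noise ceiling, so I'll add independent Gaussian assay error to two copies of the measured energies, correlate them and repeat.

My recommendation will name a builder together with a score, compared by bootstrapping variants and checked on the ones I put aside. Expensive simulations and refitted weights can wait. I'll also ask for a broad, varied library, because many single predictions will miss, and flag any variant likely to bind in a new orientation for docking.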